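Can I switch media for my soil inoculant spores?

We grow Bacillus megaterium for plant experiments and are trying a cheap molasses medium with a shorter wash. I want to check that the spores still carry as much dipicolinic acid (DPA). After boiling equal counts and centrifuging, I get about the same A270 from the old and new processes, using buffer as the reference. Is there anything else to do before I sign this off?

Yes, find out how much of that absorbance is there without boiling. A buffer reference cannot remove proteins, nucleotides or medium carried along with the spores, and such material can give a healthy-looking A270 even when DPA is scarce. I don't know how large the effect is in your organism, but it is easy to check.

Grow about three batches by each process. From every batch, prepare two tubes containing roughly 2 × 10^7 spores in 1 ml. Give one an hour of boiling and its partner an hour at 37°C, then centrifuge. Record both absorbances and their difference. Never borrow another batch's unboiled value, since carryover varies.

Next, verify with terbium. Mix 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. Wait 15 minutes, excite at 270 nm, and read at 545 nm alongside buffer-matched standards. Multiply the concentration gained on boiling by extract volume and divide by spore count. Base your decision on that number, provided a DPA spike is recovered.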